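Whenever you keep one portion of a sample and discard another, the rule that divides them may also divide your target. Take the removal of fat from tissue extracts with hexane and watery methanol. Phospholipids stay in the methanol, but ceramides partly go out with the hexane, so the instrument sees a different mixture from the one in the tissue.

Or take bacterial surfactants being extracted into a solvent. At the wrong pH, nearly all the product leaves the water, yet much less arrives, probably because proteins trap it between the layers. In both cases, you discover the shortfall by accounting for what went in.

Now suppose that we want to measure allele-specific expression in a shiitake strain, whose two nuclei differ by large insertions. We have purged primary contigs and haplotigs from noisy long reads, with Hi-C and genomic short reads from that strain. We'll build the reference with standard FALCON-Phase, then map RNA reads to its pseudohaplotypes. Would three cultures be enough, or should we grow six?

Notice that every culture will be measured against one selectively recovered reference, and a loss shared by all replicates never averages out. Alignment is our solvent, and haplotig ends unique to one nucleus are the material left behind. Their transcripts could go unmapped or be credited to the wrong copy. For a fungus with separate nuclei, that is a suspicion to test.

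Settle the reference first, then choose replication from the variation between cultures. FALCON-Phase trims haplotigs to their aligned spans, losing tens of megabases in some larger genomes. Balance minced length against input, counting unplaced haplotigs separately. If the gap is appreciable, edit placement so that every placed haplotig extends from zero to its full length. Merqury should then show hardly any newly missing heterozygous k-mers. Define your allele pairs by aligning unzip-style haplotigs to the phased primary, since pseudohaplotypes can give both nuclei a sequence that only one possesses.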